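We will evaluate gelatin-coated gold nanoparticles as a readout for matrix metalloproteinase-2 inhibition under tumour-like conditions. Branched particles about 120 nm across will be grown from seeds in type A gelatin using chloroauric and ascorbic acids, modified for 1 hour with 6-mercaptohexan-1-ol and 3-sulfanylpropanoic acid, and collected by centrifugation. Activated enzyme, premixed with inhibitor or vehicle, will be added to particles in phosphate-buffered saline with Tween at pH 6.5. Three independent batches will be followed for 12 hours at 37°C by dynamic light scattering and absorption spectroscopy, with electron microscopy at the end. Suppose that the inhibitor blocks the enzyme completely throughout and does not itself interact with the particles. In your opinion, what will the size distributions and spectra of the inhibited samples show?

Let's start with what keeps these particles apart. Gelatin provides a hydrated steric barrier, and digestion removes it so that the particles can assemble. With the enzyme fully blocked, we keep that barrier, but our sample still differs from the starting stock in pH, salt and time spent warm.

Could pH 6.5 cause clumping by itself? We might protonate some surface carboxylates, and type A gelatin has little net charge here. However, saline already screens electrostatic repulsion to about a nanometre, so stability rests mainly on the gelatin, helped by Tween. We would need that layer to collapse or detach, and such mild acidity should do neither. The thiols may replace some contacts with gold, but each gelatin chain is held at many points.

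We should also consider settling, which won't cancel against the vehicle sample because aggregates sink faster. Gold particles this large could fall roughly a few millimetres in 12 hours, lowering absorbance without clustering. Gentle resuspension before each reading takes care of that.

We therefore expect the inhibited samples to stay close to their starting state in all three batches. Light scattering should show one population at its initial hydrodynamic diameter, probably somewhat above 120 nm, with little change in polydispersity. The plasmon band should retain its position and shape, and microscopy should show mostly separate branched particles. Substantial size growth and spectral broadening should be confined to the vehicle samples with active enzyme.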